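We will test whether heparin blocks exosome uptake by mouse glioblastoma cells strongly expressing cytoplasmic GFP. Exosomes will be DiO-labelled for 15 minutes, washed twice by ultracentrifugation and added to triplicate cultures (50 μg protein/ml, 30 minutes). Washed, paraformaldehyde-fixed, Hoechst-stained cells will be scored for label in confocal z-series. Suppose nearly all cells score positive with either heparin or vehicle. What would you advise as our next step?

DiO and GFP are both excited at 488 nm and emit at roughly 500–510 nm, so standard confocal settings cannot separate them. Cells with strong cytoplasmic GFP will look positive even without exosomes, and neither washing nor paraformaldehyde fixation removes that signal. Near-universal positivity therefore says nothing about whether heparin works. A far-red dye such as DiD would solve this, and GFP bleed-through would be negligible because GFP is essentially unexcited at 633–640 nm.

Repeat the experiment with DiD-labelled exosomes and sequential acquisition, including no-exosome cells and a dye-only preparation taken through the same washes. Then compare intracellular far-red signal per cell between heparin and vehicle.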